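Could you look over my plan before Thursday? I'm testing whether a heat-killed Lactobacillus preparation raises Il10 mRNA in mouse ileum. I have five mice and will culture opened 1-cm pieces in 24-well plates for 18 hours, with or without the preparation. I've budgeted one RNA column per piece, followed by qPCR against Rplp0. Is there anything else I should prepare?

You'll need twice as many columns. Overnight, villi come away into the medium, and an Il10 increase could be detectable only in them, even when the leftover tissue gives excellent RNA.

When plating, pair treated and untreated pieces by mouse and by whether they carry a Peyer's patch, since villi from pieces that do may react more.

On Friday, work on ice. Gently rinse each piece in cold PBS, then gather that rinse, the entire medium and a well rinse using a wide-bore tip. Try 500 × g for five minutes at 4 °C. That setting is only a suggestion, so check a spare pellet for villi and spin longer if any remain afloat. Freeze the supernatant for protein work, lyse the pellet promptly, and extract the tissue separately to avoid diluting the signal.

Calculate 2^−ΔΔCq against Rplp0 and the paired control for each fraction and patch type, with five mice as your replicates. Check that pellet RNA yield and quality are comparable between groups. Only if all fractions are unchanged should you try earlier harvests and retest the preparation's activity.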